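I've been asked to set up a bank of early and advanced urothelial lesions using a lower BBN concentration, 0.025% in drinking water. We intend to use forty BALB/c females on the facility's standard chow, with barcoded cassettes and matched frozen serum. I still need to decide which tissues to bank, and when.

It would be easy to take the textbook target and simply wait longer for the weaker exposure. But a bank preserves only what its designer expects to matter, and textbook behavior belongs to the animals in which it was described. In a different host, lesions can come sooner and in another organ. If I store only late bladders, I may discard the best specimens and lose some donors before collection.

What is known is that at 0.05% on chow, BALB/c females chiefly develop carcinoma of the renal pelvis or ureter. It reaches some 85–90% of evaluable mice by 17–20 weeks, while bladder cancer reaches a fifth or less, and it is the leading explanation for their wasting and early deaths. Invasion can begin by about week eight. The cause is unknown, and at half the dose I can only suspect a similar course.

I'll therefore pilot collections at 4, 8 and 17 weeks, watching for weight loss, hunching and bloody urine from the outset. Every mouse, scheduled or not, will contribute two kidneys, two whole ureters and a bladder, all to be sectioned. Normal tissue will come from untreated mice. I'll lock in the chow, since a diet change can move the tumors, and set the bank's schedule from the pilot histology.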